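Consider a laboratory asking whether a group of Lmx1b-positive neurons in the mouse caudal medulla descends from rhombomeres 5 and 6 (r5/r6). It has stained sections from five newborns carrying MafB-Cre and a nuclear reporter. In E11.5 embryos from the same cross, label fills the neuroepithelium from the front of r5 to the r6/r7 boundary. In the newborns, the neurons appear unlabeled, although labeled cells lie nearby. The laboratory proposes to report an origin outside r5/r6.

An unlabeled population is misleading when the driver omits part of the territory being excluded. This happens with TgHoxa3-Cre, which recombines r5 and rostral r6 but misses caudal r6. Here the driver is MafB-Cre, and embryos from this very cross show label throughout both segments. The ordinary reading of a negative result therefore applies, and the existing sections can be scored as follows.

1. Outline the population using Lmx1b staining and anatomical landmarks, with the reporter channel hidden. Sample sections at regular intervals along its whole length.

2. Confirm that the reporter is detectable in each newborn by looking at a known r5 or r6 derivative. This guards against a genotyping error or failed staining.

3. Count the Lmx1b-positive nuclei within the outline, then record which also contain reporter. Judge overlap in single optical sections. MafB is expressed in microglia, so a labeled nucleus lying against a neuron must not be credited to that neuron.

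4. For each animal, divide the number of double-positive nuclei by the number of Lmx1b-positive nuclei. Present all five fractions, treating the animal as the unit of replication.

5. Interpret the fractions. Values consistently near zero support an origin outside r5/r6. If counting uncovers a sizable labeled minority, consider mixed origin, mosaic recombination or late Cre expression in differentiated neurons. Late expression can only add label, so it does not undermine a negative result.

6. Show the embryonic domain beside the newborn counts, and state the reporter and genetic background.

If the counts bear out the first impression, the laboratory can report its conclusion as proposed. Further driver crosses are unnecessary for this claim. The result does not identify which other segment produces the neurons, which would be a separate question.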